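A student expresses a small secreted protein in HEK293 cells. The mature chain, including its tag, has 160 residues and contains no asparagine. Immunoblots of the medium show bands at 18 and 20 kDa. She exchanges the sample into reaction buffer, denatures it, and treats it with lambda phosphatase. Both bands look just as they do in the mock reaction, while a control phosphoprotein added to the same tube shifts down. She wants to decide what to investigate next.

**Question 1. How does one secreted protein give rise to two bands?**

Molecules passing through the secretory pathway can be cleaved, glycosylated, or phosphorylated to different extents, and each change can alter migration. If removing a modification brings two bands together, that modification probably separated them. An unchanged pair is harder to interpret when the protein carries N-glycans, because a difference due to phosphate sometimes disappears only after both glycans and phosphate are removed. Such proteins need a phosphatase test on PNGase F-treated material.

**Question 2. Does this student need that combined treatment?**

She does not. N-glycans are attached to asparagine, and her protein has none, even in its tag. PNGase F would have nothing to remove, so adding it would simply repeat the experiment she has already done. Her sample was denatured, and the internal control shows that the phosphatase worked in that mixture. She can accept the ordinary reading that phosphate removable by this enzyme is unlikely to explain the gap. She should not call the protein unphosphorylated, since some phosphates resist removal and others cause no shift.

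**Question 3. What should she do next?**

She should turn to cleavage and O-glycosylation. First, she should collect fresh medium, add protease inhibitors immediately, and run it beside her original sample and a cell lysate to see whether the lower band arises during handling. Second, she should probe with antibodies against each end of the mature chain. A lower band missing one terminal epitope suggests truncation. Third, she should compare a mock reaction with a digest containing sialidase and O-glycosidase. Merging would support O-glycans as the cause, provided the remaining band holds roughly the signal of both. An unchanged pair would leave open O-glycans that these enzymes cannot remove. If the answer is still unclear, she can submit each band for mass spectrometry.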